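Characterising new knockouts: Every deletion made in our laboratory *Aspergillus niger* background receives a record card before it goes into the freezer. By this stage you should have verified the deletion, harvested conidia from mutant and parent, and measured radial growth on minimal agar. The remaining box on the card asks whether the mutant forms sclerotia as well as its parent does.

1. Pour dedicated malt extract agar with 1% (v/v) Triton X-100. Uninduced, our parent makes essentially no sclerotia, which hides defects. Do not substitute minimal or complete agar, because induction fails on both.
2. Spread 25–100 conidia per plate so that colonies arise from single spores.
3. Include the parent on the same batch, because induction varies.
4. Incubate for six days at 30°C to let sclerotia develop, then count them per well-separated colony, checking the margins.
5. Accept a zero only if the parent responded and the mutant grew adequately, since failed induction or detergent sensitivity can imitate a defect.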